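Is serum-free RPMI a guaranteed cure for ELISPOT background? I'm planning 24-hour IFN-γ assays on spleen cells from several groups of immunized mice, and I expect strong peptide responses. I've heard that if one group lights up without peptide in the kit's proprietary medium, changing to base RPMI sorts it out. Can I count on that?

Yes, serum-free base RPMI supports 24-hour recall, and it can remove this kind of background. That benefit is known for just one kit's medium, though, so confirm it with yours.

Your other groups cannot settle the matter, since they can stay clean even when the medium is involved. Save cells from every mouse. If one group lights up, run its cells and some clean animals' cells in both media for 24 hours, plus and minus peptide. If only RPMI quiets the blank wells and your peptide response survives, adopt it for every group.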